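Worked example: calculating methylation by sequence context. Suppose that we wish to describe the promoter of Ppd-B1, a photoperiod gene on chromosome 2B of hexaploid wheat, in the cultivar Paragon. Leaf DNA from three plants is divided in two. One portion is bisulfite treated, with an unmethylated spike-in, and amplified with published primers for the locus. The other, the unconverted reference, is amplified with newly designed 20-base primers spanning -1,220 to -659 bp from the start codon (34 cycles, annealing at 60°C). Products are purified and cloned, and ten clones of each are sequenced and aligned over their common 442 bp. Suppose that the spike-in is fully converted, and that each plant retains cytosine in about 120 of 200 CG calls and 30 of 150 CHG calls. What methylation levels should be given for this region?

If these figures proved wrong despite a fully converted spike-in, the first place I would look is the identity of the sequences, which the spike-in cannot check. Wheat carries related copies on 2A and 2D, and new primers could amplify them too. A reference from the wrong copy could misassign a site's context or make a genuine C/T difference look like conversion.

That is unlikely to matter much here, though. You are sequencing individual clones, and over 442 bp of upstream sequence the copies should be distinguishable by substitutions and indels, so strays would show up on alignment and against the known Ppd-B1 sequence. The methylation calls themselves come from the separate product made with the published locus primers. Even one misassigned site among the roughly 20 CG or 15 CHG sites would shift the result by only a few percentage points.

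The spike-in also cannot reveal preferential amplification of methylated or unmethylated molecules. Nothing here points to that, and agreement among three plants argues against chance domination by a few templates, so I would treat it as an ordinary limit on the accuracy of bisulfite PCR.

Retained cytosines count as methylated, with each context using its own denominator. Report about 60% CG methylation (120/200) and 20% CHG methylation (30/150) for this 442 bp region in Paragon leaves, based on ten clones from each of three plants. No conversion correction is needed, and CHH methylation cannot be calculated from the counts given.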